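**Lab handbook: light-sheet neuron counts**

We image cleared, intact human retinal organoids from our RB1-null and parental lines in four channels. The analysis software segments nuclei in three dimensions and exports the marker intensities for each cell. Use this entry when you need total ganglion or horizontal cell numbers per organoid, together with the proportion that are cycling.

1. Stain nuclei, Ki67, either SNCG or PROX1, and CRX together. Dividing cone precursors can carry both neuronal markers, mimicking neuron expansion.
2. Never trade CRX for another neuronal marker, because the precursors may express that too.
3. Confirm that CRX labels tumor cells throughout the volume and spares control neurons, because this panel is unbenchmarked.
4. Count lineage-positive, CRX-negative cells as candidates, listing double-positives separately, because exclusion must happen within each cell.
5. Divide Ki67-positive candidates by all candidates, so that tumor proliferation is not credited to neurons.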